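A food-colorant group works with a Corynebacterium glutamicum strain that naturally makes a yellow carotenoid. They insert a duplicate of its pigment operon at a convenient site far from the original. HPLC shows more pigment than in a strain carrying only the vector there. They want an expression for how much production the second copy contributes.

Simple subtraction would assign to copy number any benefit of the operon's new surroundings. To see why, write titer as T(n, a), where n counts native copies and a counts copies at the added site, with the backbone always present.

The group has measured E = T(1, 0) and D = T(1, 1). Between these strains, both the total count and the occupied positions differ. Holding the count at one requires R = T(0, 1). Adding and subtracting R gives:

D − E = (R − E) + (D − R).

The first term measures relocation. The second measures also having the native operon.

To obtain R, delete the native counterparts of everything inserted, confirm pigment loss, and integrate one identical operon at the added site. Verify copy number and junctions, then assay independent clones of all types together.

Finding R ≈ E < D supports dosage. Finding R ≈ D means that moving suffices, although precursors could cap both. Intermediate values suggest both effects. Even in Streptomyces the evidence is sparse and inconsistent, so R must be measured in this organism.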